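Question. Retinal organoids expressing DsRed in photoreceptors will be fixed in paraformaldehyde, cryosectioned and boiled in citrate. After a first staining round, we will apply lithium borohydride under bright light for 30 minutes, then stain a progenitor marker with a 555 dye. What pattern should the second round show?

Model answer. Predicting progenitors alone presumes that harsh treatment wipes out earlier signals, but damage often spares the part being detected. Vesicles treated with mild detergent can give stronger immunoassay readings, probably because their fragments keep both markers. Any DsRed spared here would overlap the 555 dye, making photoreceptors look like progenitors.

In zebrafish retina, DsRed and YFP can survive both boiling and borohydride. Results elsewhere are inconsistent, so red photoreceptors in organoids are a possibility to test. Image unstained sections before and after the full treatment at the intended exposure, alongside treated reporter-free organoids. Unless DsRed falls to their level, reserve its channel in every round and stain the marker in far-red.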